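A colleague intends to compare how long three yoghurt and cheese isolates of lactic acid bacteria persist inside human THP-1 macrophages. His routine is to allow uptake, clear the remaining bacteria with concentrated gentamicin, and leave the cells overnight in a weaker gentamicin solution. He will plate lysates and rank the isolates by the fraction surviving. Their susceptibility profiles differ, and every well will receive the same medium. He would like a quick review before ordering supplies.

A ranking taken straight from those plates could mistake sensitivity to gentamicin for sensitivity to macrophages. With two related Burkholderia species in mouse bone marrow-derived macrophages, a low kanamycin dose left in the medium reduces recovery of both and makes the more sensitive one appear to survive worse. They multiply similarly without it, and the dose barely kills in medium alone. Neither a mild dose nor uniform handling therefore guarantees a fair comparison.

That bias is not established for gentamicin, dairy isolates or THP-1 cells. The default is still to omit antibiotic after the kill step. If he needs it to restrain extracellular growth overnight, he should test it as follows.

1. Find a gentamicin dose that eliminates all three isolates in his culture medium within one to two hours.
2. Allow uptake as usual, apply that short kill step, and wash thoroughly.
3. Lyse and plate some wells of each isolate immediately to obtain a baseline.
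4. Divide each isolate's remaining wells between the usual overnight dose and antibiotic-free medium.
5. At the intended endpoint, plate the supernatants, then wash, lyse and plate the cells. Overnight incubation may allow regrowth outside the cells, and the supernatant plates are how he watches for it.
6. Calculate survival as the final lysate count divided by that isolate's baseline, separately for each medium.
7. Compare the two media, looking both at each isolate's survival and at the gaps between isolates.

A gap found only with gentamicin should not be reported as a difference in withstanding macrophages. If the drug changes neither survival nor the gaps, he can reasonably keep his routine. Otherwise, he should rank the isolates in drug-free medium, over an interval in which the supernatants hold few bacteria.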